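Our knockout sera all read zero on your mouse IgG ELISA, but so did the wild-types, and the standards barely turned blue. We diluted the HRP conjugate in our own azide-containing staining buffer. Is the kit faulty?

The kit is probably fine. Azide inhibits HRP, so your conjugate diluent is much the likeliest cause. Because the standards failed too, the zeros tell you nothing about IgG in either strain.

Discard the diluted conjugate and prepare it afresh in the kit diluent. If that has run out, azide-free PBS with 1% BSA and 0.05% Tween 20 is a usual substitute. The concentrated stock should be unharmed, provided none of your buffer went into the vial.

Before using more serum, dilute a little conjugate to working strength in each of the two buffers, leave them for your usual incubation time, then add about 5 µl of each to 100 µl of TMB in clean, uncoated wells.

- If the azide-free preparation turns blue quickly and the other is much weaker, you have your explanation.
- If neither turns blue, repeat with fresh TMB or another HRP conjugate known to work, to identify which reagent is inactive.
- If both turn blue, the stock and substrate are active, but azide is still possible because this test uses far more enzyme than remains in a washed well. Compare the two diluents on two strips of standards.

For the repeat, use fresh wells and freshly prepared standards, bring the reagents to room temperature, and check that the wash buffer is also free of azide. The top standard should typically exceed an absorbance of about 1.5 at 450 nm after stopping, with blanks around 0.1 or below, although the kit's example curve is the better guide.

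Normal mouse serum contains IgG in the low mg/ml range, so try a wild-type sample at 1:10,000, 1:50,000 and 1:250,000 alongside one strip of standards before committing the plate. Add 1:100 and 1:1,000 for the knockouts if you expect them to be antibody deficient.

If fresh standards remain pale using only kit reagents, send us the lot number, storage history, raw readings and TMB test result, as a faulty component would then be a real possibility.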